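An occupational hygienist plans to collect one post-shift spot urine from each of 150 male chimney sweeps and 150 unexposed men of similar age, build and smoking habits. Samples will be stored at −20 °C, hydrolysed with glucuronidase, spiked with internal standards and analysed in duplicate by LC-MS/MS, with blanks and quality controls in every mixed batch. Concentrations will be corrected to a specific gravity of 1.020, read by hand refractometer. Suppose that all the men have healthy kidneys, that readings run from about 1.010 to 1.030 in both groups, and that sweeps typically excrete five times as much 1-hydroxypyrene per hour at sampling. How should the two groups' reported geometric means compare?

The concentration of a metabolite in spot urine depends on both its excretion rate and the flow of water carrying it. A refractometer estimates dissolved solids, so multiplying each result by 0.020/(specific gravity − 1) removes most of the variation due to dilution. Glucuronidase releases conjugated 1-hydroxypyrene, and the internal standards compensate for extraction losses and ion suppression.

Could sweeps, who do physical work, have urine concentrated enough to inflate the comparison? That would require a difference in hydration that the correction could not handle. Here both groups span the same ordinary range, with correction factors from about 2 to 0.67, and healthy kidneys make distortion by protein or glucose unlikely. A reading error of 0.001 changes an individual result by roughly 3–10%, and such errors largely average out over 150 men. Mixed batches spread any analytical drift across both groups.

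The sweeps' corrected geometric mean should therefore be about five times that of the unexposed men, a difference that will be clear even if some individual values overlap.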